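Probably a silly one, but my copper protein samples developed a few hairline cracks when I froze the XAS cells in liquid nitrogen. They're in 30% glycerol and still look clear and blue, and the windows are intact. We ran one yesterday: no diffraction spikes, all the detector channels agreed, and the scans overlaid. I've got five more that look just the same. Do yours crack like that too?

Hairline cracks are entirely normal in 30% glycerol samples frozen in liquid nitrogen, and yours sound fine. The solution sets to a glass, which contracts differently from the cell as it cools and relieves the strain by cracking. That doesn't disturb the copper site.

Yesterday's run was the test that matters. Troublesome ice would have given diffraction spikes or odd detector channels, and movement or progressive beam damage would have made the scans disagree. You saw none of that, so I'd run the other five just as they are. There is no reason to thaw and refreeze them, which stresses the protein and would probably just crack them again.

Keep them under liquid nitrogen, use yesterday's settings, and center the beam where the copper fluorescence is strong and even. You needn't steer around every hairline. Compare the first and last scans on each, as you would for any Cu(II) sample, and move to a fresh spot if a shoulder grows near 8984 eV. That is the usual sign of photoreduction and has nothing to do with the cracks.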